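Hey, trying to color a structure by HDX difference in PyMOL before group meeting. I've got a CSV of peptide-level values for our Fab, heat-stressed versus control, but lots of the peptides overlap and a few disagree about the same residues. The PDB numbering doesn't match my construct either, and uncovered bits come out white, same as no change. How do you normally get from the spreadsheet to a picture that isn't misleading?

I'd collapse the peptides to one value per residue, load those as B-factors, and make uncovered residues gray.

1. Pick one labeling time and calculate stressed minus control as percent uptake. Drop each peptide's first two residues and prolines, which retain essentially no label. Set nonsignificant differences to zero.
2. Average overlaps, weighting by inverse peptide length. Check the spectra where peptides disagree. If both are sound, the change may lie in their unshared residues, so mark these regions as ambiguous.
3. Align your construct to the PDB sequence, separately for heavy and light chains, and make a lookup table. A fixed offset often fails because Fabs can have insertion codes such as 100A.
4. Load the values into a dictionary, `stored.d`, keyed by chain and residue number as strings, then run:

```
alter all, b=stored.d.get((chain,resi),999)
color gray50, all
spectrum b, blue_white_red, b<900, minimum=-20, maximum=20
```

5. Adjust the limits, keeping them symmetric, and spot-check a peptide on each chain. Red now means more exchange after stress.

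If time is short, color just the shortest significant peptides by hand, using `pepseq` to select by sequence and bypass the numbering. Either way, show a Woods plot alongside, and caption the picture with the time point, cutoff and "peptide-level resolution."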